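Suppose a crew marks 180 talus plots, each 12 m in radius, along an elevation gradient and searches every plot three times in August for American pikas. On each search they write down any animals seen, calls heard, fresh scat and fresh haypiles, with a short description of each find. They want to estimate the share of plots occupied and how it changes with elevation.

Most people would first score any sign as a detection and fit a standard occupancy model. That assumes empty plots yield nothing. Yet old pellets can look fresh and a neighbor's call can seem to come from inside, so occupancy tends to be overestimated.

Start instead from the plot's state, z ~ Bernoulli(ψ), with logit(ψ) = a + b·elevation. An occupied plot yields sign s with probability p_s, and an empty one with probability f_s. Each sign arises and misleads differently, so each needs its own pair:

y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

If signs are independent given z, a plot's likelihood, multiplying over signs and searches, is

ψ∏p_s^y(1−p_s)^(1−y) + (1−ψ)∏f_s^y(1−f_s)^(1−y).

Either term can explain a sparse history, so we need observations that eliminate the second. Grade every find accordingly. Confident sightings and fresh mucus-bound scat are unambiguous and get their own records with f = 0. Loose fresh scat, lone haypiles and calls remain ambiguous. Scat thus supplies both grades.

One unambiguous find forces z = 1. Confirmed plots then reveal p_s, which lets the remaining plots inform f_s. Fit by MCMC, and vary the priors if confirmations are few.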